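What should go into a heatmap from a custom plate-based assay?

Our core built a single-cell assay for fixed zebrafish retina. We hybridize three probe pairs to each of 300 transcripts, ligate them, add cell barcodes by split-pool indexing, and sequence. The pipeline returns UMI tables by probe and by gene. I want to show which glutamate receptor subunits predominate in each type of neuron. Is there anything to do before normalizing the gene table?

Best answer: Each count arises when a probe pair binds its target, is ligated, and gets barcoded and sequenced. Your pipeline then adds three separate detectors into one gene value, just as 10x Flex does. Such detectors can differ by upwards of a hundredfold, so one may provide almost the entire total. A subunit could therefore lead about threefold merely because all its pairs work.

Your probe table will show how uneven your own panel is. Across real cells from all samples, compute each pair's mean, zeros included, and then r = pair mean / best pair mean for that gene. Distrust r for barely detected subunits.

Consider keeping only pairs with r of at least 0.2, averaging those within each cell, and then normalizing. Averaging all three would preserve the distortion. Apply one list to every plate, and try cutoffs of 0.1 and 0.3 too. Verify that dominant pairs label the expected neurons and that rejected pairs are not marking a rare type.

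Draw the heatmap from both averages and sums, because the benefit of filtering has not been established.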